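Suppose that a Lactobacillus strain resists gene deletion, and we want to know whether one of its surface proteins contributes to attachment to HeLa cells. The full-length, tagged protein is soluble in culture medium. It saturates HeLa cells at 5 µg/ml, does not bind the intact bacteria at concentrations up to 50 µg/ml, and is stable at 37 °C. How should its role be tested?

Competition is the natural choice, although an intact binding protein may carry a separate site for each partner and so fasten them together. An adhesin that reattaches to bacteria can lift adhesion tenfold or more, and must then be compared with a fragment that binds only the host. Such a link needs two ends. This protein does not bind the bacteria, so truncation would gain nothing.

Use it whole. Add 0.1–10 µg/ml with the bacteria for an hour, wash, and compare bacteria per cell with an irrelevant-protein control. A decline shows that it blocks sites the bacteria use, which paralogs may share. Because it attaches to the host cells alone, the result can be read as ordinary competition.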